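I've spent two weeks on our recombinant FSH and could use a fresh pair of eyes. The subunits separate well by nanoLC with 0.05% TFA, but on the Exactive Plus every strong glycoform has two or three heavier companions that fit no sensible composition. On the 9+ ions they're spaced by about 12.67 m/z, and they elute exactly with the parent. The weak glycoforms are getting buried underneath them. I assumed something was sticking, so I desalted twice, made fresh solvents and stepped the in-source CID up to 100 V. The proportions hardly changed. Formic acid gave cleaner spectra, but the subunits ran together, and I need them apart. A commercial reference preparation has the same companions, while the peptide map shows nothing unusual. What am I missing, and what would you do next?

Those are almost certainly TFA adducts. A spacing of 12.67 at 9+ is 114 Da, and TFA adds 113.99. They form in the spray from your mobile phase, which explains the exact coelution, the reference preparation and the normal peptide map. Desalting and fresh solvents couldn't help because you were putting the TFA back each time, and surviving 100 V doesn't make them covalent.

Keep your separation and turn on All Ion Fragmentation (AIF) at its minimum, 10 eV, provided the HCD cell is fitted. On an Exactive Plus, this can strip TFA that in-source CID barely touches, probably because the gas-filled cell transfers energy more effectively. The benefit may vary between setups, so run the reference with and without AIF and compare the companion-to-parent ratios. The 114 Da ladder should collapse and the parents grow. Check that peaks 291 Da lighter don't increase, which would mean sialic acid loss.

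If adducts remain, keep AIF on and replace the TFA entirely with 0.05% LC-MS grade difluoroacetic acid (DFA) in both solvents and the loading buffer. Merely lowering or blending TFA tends to leave adducts. Expect earlier elution and possibly some overlap, so start a few percent lower in acetonitrile and flatten the gradient around the subunits. TFA lingers, so flush overnight and fit a fresh emitter and trap, if you use one, before judging the result. A new ladder at 96 Da, or 10.67 m/z at 9+, is DFA. If the subunits merge, try 0.1% DFA, which can cost you weak glycoforms, or formic acid alone with a gradient of about 0.25% acetonitrile per minute at 50 °C.

Turn the in-source CID down or off, since 100 V isn't helping and risks stripping sialic acids. Raising the capillary temperature in 25 °C steps may help with residual adducts, but back off if sialic acid loss grows. Keep acidified samples cold for the same reason.

If only TFA separates the subunits and AIF isn't enough, collect them from a larger-bore column, lyophilise promptly and rerun each in formic acid. You already know that both halves of that approach work.

Your existing data remain useful for the major glycoforms, but I'd reassign the weak ones from clean spectra. Two TFAs add 228 Da and three add 342 Da, and overlapping envelopes make software subtraction unreliable at that level.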